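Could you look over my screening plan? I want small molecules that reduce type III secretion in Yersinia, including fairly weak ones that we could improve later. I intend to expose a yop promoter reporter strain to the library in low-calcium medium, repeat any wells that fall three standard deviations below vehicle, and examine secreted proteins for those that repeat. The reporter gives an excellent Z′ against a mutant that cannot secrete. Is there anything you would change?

Measure secretion for the entire library. Your reporter relies on feedback that appears to need about 70% inhibition, so compounds giving 30–50% may leave no signal for any cutoff to catch. Your Z′ shows only that a complete block is detectable.

Use a YopM–β-lactamase strain, pellet the treated cells, and assay the supernatants with nitrocefin. Scale results between vehicle and secretion-null controls, allowing for cell density, and advance reproducible decreases even when the reporter stays unchanged. The threshold rests on few compounds, so check it by titrating a partial inhibitor against secretion gels.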